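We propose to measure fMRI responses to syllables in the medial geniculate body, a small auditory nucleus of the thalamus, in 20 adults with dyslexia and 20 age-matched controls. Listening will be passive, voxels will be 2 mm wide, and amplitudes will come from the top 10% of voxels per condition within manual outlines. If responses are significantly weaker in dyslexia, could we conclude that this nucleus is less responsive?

The proposal offers one route from raw data to a number, where several are defensible. A significance test treats that route as given, and so understates how much the answer could move. For instance, a scarce transcript's link to cancer survival can look convincing under one standard quantification and absent under another, with no change of patients.

The equivalent step here is deciding which few voxels represent the nucleus. A deficit tied to that decision could be presented as a settled trait of dyslexia. I can't say that this will happen in the thalamus. In the inferior colliculus, though, a tinnitus increase measured your way can drop out with a common template and fixed voxels. What little evidence exists implicates mainly the outline, which can affect patients more than controls. The cause is unknown.

Please specify a primary analysis, draw outlines blind to diagnosis, and add an atlas mask. Run each mask with both per-condition selection and one omnibus F-selected set. Tabulate the four differences with intervals, and test whether switching outline changes one group more, since lost significance alone won't show that. With manual outlines only, the deficit must be called provisional.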